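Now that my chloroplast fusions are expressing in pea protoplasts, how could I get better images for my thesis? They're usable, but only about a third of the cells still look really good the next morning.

I'd start by imaging earlier and mounting more gently. A third looking really good is plenty to work with, so your prep probably needs only small changes. Try 8, 12 and 16 hours after transfection, and use the earliest time with a clear signal.

Overnight, keep the cells in a shallow layer in BSA-coated wells at about 22°C. Darkness is usual, but for thylakoid membrane fusions compare a lit plate, since they can stall in the stroma in the dark. If untransfected cells survive much better, shorten the PEG step to 5 minutes and use cleaner DNA. If both fare badly, shorten the digestion and use younger, just-expanded leaves. Floating the fresh prep on about 20% sucrose removes broken cells, and a night of darkness before harvest reduces starch. With a spare chamber, you could also try growing plants on a reversed 12 hour light, 12 hour dark cycle, so that a lit overnight incubation falls in their day. That can give more healthy cells, though check it on one batch of peas first.

Transfer cells with a cut tip into a number 1.5 glass-bottomed dish and let them settle for ten minutes. Poly-L-lysine helps if they drift. Use a 63x water objective, a pinhole of 1 Airy unit, pixels of about 80 nm, low laser power and two to four line averages. Choose moderately expressing cells and focus on the chloroplasts nearest the coverslip, where the image is sharpest. Airyscan or deconvolution will add detail if you have either.

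For each construct, take one whole-cell view and one chloroplast close-up, showing separate channels, a merge in green and magenta, and a scale bar.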